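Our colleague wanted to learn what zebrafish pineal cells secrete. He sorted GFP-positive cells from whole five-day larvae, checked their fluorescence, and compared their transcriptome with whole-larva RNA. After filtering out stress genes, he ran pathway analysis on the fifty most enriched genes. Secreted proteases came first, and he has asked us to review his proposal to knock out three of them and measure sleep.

Hold the knockouts until these proteases have been located. They may come from co-sorted pancreatic cells, which can pass GFP-versus-PE gating and look fluorescent. Against whole-larva RNA, their extremely abundant, pancreas-specific transcripts can outrank real pineal genes, and pathway analysis inherits the error. He should annotate the hits by organ, set aside any digestive block and genes tracking it, and extend the search down to established pineal markers. He should then choose knockout targets only from genes that in situ hybridization places in the pineal gland of intact larvae.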